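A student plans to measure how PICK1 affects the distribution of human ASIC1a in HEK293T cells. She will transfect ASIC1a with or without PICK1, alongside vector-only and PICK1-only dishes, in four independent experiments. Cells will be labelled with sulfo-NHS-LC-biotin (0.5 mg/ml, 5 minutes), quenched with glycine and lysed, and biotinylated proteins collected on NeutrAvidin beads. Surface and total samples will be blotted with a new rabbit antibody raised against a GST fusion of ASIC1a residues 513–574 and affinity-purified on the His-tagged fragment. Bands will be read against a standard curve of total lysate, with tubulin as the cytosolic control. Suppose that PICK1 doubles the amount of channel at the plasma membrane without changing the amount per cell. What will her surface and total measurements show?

Sulfo-NHS-LC-biotin does not cross intact membranes, so the NeutrAvidin fraction reports surface channel, while the lysate reports all of it. Even if a five-minute reaction labels only part of the surface pool, it should label a similar proportion in both conditions, preserving the ratio.

A new antibody could recognise another protein, but that protein would have to run with ASIC1a and contribute substantial signal to distort the result. Purification on the His-tagged fragment selects against anti-GST antibodies, and the vector-only and PICK1-only dishes would expose any such band, including one induced by PICK1. Overexpressed channel should stand well above background, so the transfection-dependent band can be assigned to ASIC1a.

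The standard curve converts band intensities into relative amounts, and tubulin should appear in the lysates but be essentially absent from the bead fractions.

With PICK1, she will measure about twice as much surface ASIC1a and an unchanged total. The surface-to-total ratio will roughly double, indicating redistribution of the channel to the plasma membrane.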